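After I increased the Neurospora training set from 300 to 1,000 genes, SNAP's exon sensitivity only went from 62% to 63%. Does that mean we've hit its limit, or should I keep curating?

I'd stop adding genes for now. One point after more than tripling the set is probably within noise, and suggests more of the same won't help. It may not be SNAP's limit, though, as 62% is low enough for a compact fungal genome to justify a few checks.

Start with the evaluation. Use at least 200 well-supported genes held out from training, score coding exons only, and make sure the reference and predictions treat stop codons alike. UTRs or a three-base offset can make correct exons count as wrong.

Then score initial, internal and terminal exons separately. Poor terminal exons suggest the stop codon convention, while poor initial exons suggest unreliable start codons or very short first exons, which are hard to predict. If all are weak, run fathom -validate and check that the training genes aren't all highly expressed.

Check the flanks too. The customary 1,000 bp can cancel SNAP's gain from extra genes, possibly by skewing its intergenic model. Shorter may not be better in Neurospora, so retrain on the same genes with 250, 500 and 1,000 bp flanks free of neighbouring genes. Choose by exon accuracy on genes kept apart from training and final testing.

If none of that helps, accept the plateau and add evidence. I'd use BRAKER in fungal mode with RNA-seq and fungal proteins, or proteins alone if you have no reads. Funannotate is a good choice if you want to keep SNAP in a consensus, and Liftoff is quicker if your strain is close to the N. crassa reference. Your 1,000 curated genes will still be valuable for training AUGUSTUS and testing the result.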